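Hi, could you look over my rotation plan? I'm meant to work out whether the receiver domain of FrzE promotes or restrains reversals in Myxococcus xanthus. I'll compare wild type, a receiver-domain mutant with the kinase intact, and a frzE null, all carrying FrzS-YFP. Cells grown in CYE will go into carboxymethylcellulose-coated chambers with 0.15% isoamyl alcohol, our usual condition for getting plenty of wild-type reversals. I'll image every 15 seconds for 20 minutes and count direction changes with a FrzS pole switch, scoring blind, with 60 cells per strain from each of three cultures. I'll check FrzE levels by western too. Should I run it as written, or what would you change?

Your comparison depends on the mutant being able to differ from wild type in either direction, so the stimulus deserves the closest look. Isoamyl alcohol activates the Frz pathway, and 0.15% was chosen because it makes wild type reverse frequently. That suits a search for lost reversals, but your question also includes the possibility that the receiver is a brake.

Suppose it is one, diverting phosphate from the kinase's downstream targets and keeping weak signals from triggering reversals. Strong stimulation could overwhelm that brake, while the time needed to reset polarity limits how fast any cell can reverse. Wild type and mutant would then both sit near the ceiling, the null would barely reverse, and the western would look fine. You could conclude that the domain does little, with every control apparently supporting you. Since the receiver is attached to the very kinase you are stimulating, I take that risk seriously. What if the mutant instead hardly reversed at 0.15%? It would be tempting to call the domain an activator, but that requires reversals never to decline as signalling rises. You know only that wild type performs well at this dose. A strain without its brake could be driven far outside that range, and neither the null nor the western would tell you so.

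Nothing in your plan predicts what happens out there. It took experiments, so far limited in scope, to find that reversals can collapse, apparently from too much signal, though how is unresolved. The revealing check is to ease off the stimulus and see whether the mutant starts reversing more.

I would make one change: test all three strains at zero and about 0.03% isoamyl alcohol alongside 0.15%, and let the lower conditions decide. More reversals than wild type there means restraint. Allow for the risk that the same mutant drops far below wild type at 0.15%, which would not by itself show that the domain promotes reversals.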